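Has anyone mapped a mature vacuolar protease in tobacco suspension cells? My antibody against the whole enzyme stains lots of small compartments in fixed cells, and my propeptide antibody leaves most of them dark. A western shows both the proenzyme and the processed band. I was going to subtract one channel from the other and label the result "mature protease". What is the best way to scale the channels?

No scaling can distinguish a missing propeptide from one hidden by folding or a binding partner. Westerns expose epitopes that may stay covered in fixed cells, so those compartments could contain nothing but proenzyme.

Find cells with proenzyme but no detectable processed band on a reducing blot, then stain and image them identically. If the same compartments stay dark for propeptide, or no such cells exist, describe the contents as mature enzyme, masked precursor, or both. If the mismatch accompanies processing alone, confirm your label by blotting isolated compartments.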